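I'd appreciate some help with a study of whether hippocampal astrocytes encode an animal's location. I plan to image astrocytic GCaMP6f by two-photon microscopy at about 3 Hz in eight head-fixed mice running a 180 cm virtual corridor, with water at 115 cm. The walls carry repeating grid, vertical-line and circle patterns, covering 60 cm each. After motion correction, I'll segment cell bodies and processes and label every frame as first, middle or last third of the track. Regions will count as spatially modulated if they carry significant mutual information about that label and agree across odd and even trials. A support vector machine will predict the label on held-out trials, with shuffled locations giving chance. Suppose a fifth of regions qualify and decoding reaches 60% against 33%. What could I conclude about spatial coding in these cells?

Your decoder will use any calcium difference between the thirds, and each third is also exactly one wall pattern. Imagine astrocytes with no position information that respond differently to grids, lines and circles. They would carry significant mutual information, agree across odd and even trials, and decode on held-out data. Shuffling breaks the links to pattern and position together, so it cannot separate them. Hippocampus receives processed visual input, and modest preferences pooled across many regions could plausibly reach 60%.

Reward is a second alternative. Water arrives 5 cm before the last boundary, so a slow calcium response to reward or arousal would mark the final third. Recognising that third perfectly and guessing between the others would give about 67%.

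You could conclude that astrocytic calcium reliably distinguishes these corridor segments, but not that it encodes location. Using the same recordings, test whether you can decode finer position within each 60 cm pattern, where the texture repeats, against a null that shuffles positions only within that pattern. Account for lagged speed, licking and reward responses. Information surviving those tests would support spatial coding, and reordering the patterns and moving the reward would test it directly.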